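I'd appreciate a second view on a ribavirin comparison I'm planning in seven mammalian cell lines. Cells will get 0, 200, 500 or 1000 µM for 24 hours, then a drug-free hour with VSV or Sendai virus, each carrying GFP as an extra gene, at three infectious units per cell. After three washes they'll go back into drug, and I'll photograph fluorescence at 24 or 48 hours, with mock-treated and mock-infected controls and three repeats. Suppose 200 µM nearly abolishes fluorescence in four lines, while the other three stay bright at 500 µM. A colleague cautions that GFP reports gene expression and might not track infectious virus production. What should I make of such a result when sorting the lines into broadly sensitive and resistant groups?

Let's follow the signal. Incoming genomes are transcribed and copied by the viral polymerase, the copies yield more GFP message, and the protein stays in the cell while progeny leave. Bright fluorescence therefore generally needs substantial genome amplification, which ribavirin inhibits. Washing removes free inoculum, and a nearly dark, intact monolayer is unlikely to be releasing much virus.

Where could the two outputs separate? Ribavirin might make progeny less infectious through mutation, and stable GFP can stay bright despite a severalfold drop in yield. That blurs exact potency. To overturn our grouping, though, bright cells at 500 µM would have to be as inhibited as dark cells at 200 µM, which is unlikely when GFP and progeny depend on the same polymerase.

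We could also lose signal by losing cells. Ribavirin is mainly cytostatic over this period, and a brightfield look at treated, mock-infected wells would reveal destruction on that scale.

We can reasonably call four lines sensitive and three relatively resistant, comparing each with its own bright untreated control at the same time and exposure, for each virus. Plaque titres would quantify the reduction in yield and will most likely preserve those groups.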